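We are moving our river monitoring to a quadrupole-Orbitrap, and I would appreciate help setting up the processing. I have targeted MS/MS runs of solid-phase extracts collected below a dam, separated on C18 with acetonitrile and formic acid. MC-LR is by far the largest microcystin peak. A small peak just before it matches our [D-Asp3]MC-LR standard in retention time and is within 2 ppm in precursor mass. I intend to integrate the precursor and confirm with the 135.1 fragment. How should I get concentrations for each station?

Demethylated MC-LR isomers all have the same exact mass, so only retention and fragments that locate the missing methyl can distinguish them. Some, the dmAdda variants, lack an Adda backbone methyl and can coelute with [D-Asp3]MC-LR on C18. They also give 135.1 and 213.1. Your precursor peak could therefore be a sum, however small its mass error.

1. Change the quantifier, which matters most. From the 981.5 product spectra, extract the fragment near 539.3 and calibrate it against your authentic standard. Take the exact fragment masses from that standard's spectrum.
2. Qualify on 375.2, with 599.4 as further support. Among the known isomers, only your analyte gives both 539.3 and 375.2.
3. Confirm separation from [Dha7]MC-LR, because it also gives 539.3. If you have no standard for it, MC-LR marks its approximate retention time.
4. Extract the counterparts shifted by 14 Da, near 553.3, 361.2 and 585.3. Coincident peaks under the analyte indicate dmAdda variants. The O-demethylated isomer gives 553.3 and 585.3 too, but elutes much earlier.
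5. Establish quantitation limits on the selective fragments, which are weaker. Concentrate the extracts if necessary.
6. Calculate concentrations separately from 539.3, 375.2 and 135.1 in real river extracts. The first two should agree, and an excess from 135.1 suggests hidden isomers. Clean standards and spiked blanks cannot expose this.

Assuming equal response, the fractional overestimate is the interferent amount divided by the analyte amount. Isomers at 1% of MC-LR would thus add a quarter to an analyte at 4%. Their usual abundance is uncertain, and their assignments rest on fragmentation without authentic standards, so verify the fragments and elution order on your system.

Label any value based only on the precursor or 135.1 as summed isomers. The distinction matters little at stations where [D-Asp3]MC-LR is abundant, or if you need only total microcystins.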